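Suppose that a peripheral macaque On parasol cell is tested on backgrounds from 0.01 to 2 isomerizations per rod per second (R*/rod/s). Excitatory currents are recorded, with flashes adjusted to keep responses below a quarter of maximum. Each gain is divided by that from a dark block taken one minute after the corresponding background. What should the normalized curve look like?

Saturation is the familiar concern, but these small responses avoid it.

Notice instead that every denominator is measured after a different pretreatment. Biological states can persist into a common test environment. Rat fat, for example, responds differently to a hormone in identical cultures according to the hour of collection, probably because a signalling protein varies in abundance.

Here darkness is the common environment, and the preceding background supplies the history. Dark gain is nonlinear and slightly below maximum because weak responses are suppressed. Exposure appears to reduce that suppression, even with negligible bleaching. The curve will fall with background, but enlarged denominators can push it too low, exaggerating adaptation by an uncertain amount.

To obtain the intended curve, record darkness before any background, normalize only to that measurement, and report its flash strength. Values slightly above one near 0.01 R*/rod/s are then expected. Replace the later dark blocks with fixed flashes near 0.05 R*/rod/s, starting directly after the initial dark block, and reject stretches where this reference gain shows a lasting change.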